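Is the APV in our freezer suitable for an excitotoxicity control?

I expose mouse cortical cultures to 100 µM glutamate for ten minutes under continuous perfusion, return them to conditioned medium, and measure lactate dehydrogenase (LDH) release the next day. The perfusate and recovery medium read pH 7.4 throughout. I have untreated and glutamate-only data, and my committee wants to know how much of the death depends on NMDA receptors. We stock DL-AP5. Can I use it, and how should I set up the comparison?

Best answer: Yes, use the DL-AP5.

The choice of isomer matters when cells carrying acid-sensing ion channel 1a (ASIC1a) are held at about pH 6.6 to 7.2. There, L-AP5 potentiates the channel, as glutamate does, so the racemate might offset some of its own protection. Such experiments call for pure D-AP5 and an ASIC control. Your neurons express ASIC1a, but your solutions stay at pH 7.4, where this direct effect is negligible. The standard design will answer your question.

1. Prepare 100 µM DL-AP5, which supplies 50 µM of the active D-isomer. Check the pH after adding drugs, as you would with any acidic compound.
2. Assign sister cultures to vehicle, AP5 alone, glutamate alone, and glutamate plus AP5. Keep additional wells for complete lysis.
3. Apply the antagonist about ten minutes early and keep it present during exposure. Give every group identical perfusion and washes, since handling can injure neurons.
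4. Collect all media at the same time the next day. Subtract the cell-free medium blank and express LDH release as a fraction of the fully lysed value.
5. Calculate injury without AP5 as glutamate minus vehicle. Calculate injury with AP5 as the combined treatment minus AP5 alone. The fraction prevented is 1 − (injury with AP5 / injury without AP5).
6. Repeat in independent culture preparations, treating each preparation as one replicate.

AP5 competes with glutamate, so if protection is partial, raise the antagonist concentration until protection levels off before attributing the remainder to other routes. You can then report the prevented fraction as the injury that depends on NMDA receptors under your conditions. State the pH and the form of AP5 in your methods. You do not need a new reagent or extra ASIC groups.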